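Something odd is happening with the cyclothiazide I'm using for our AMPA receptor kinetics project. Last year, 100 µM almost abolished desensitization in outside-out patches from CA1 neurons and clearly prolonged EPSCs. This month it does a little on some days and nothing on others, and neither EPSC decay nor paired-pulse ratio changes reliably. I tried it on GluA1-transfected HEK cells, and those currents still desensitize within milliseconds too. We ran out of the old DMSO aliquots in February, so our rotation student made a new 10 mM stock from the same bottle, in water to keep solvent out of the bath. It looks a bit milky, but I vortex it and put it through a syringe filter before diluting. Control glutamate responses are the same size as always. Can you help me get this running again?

The water stock is almost certainly the problem. Cyclothiazide is barely soluble in water, so the milkiness is undissolved drug, and your filter removes most of it. The small, variable amount getting through explains both the neuron and HEK results.

1. Discard that stock and make 100 mM in dry DMSO, which is 39 mg/mL. It should be completely clear. Store single-use aliquots at −20 °C.
2. Dilute 1:1,000 on the day, adding it to vigorously stirred external solution. This gives 100 µM with only 0.1% DMSO. Check that it stays clear, skip the filter, and match the DMSO in your controls.
3. Test it on the GluA1 cells first, ideally the flip variant, which is much more sensitive than flop. Preapply for a minute or two and include it in both barrels. Desensitization should nearly disappear.
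4. Return to slices, allowing 10 to 15 minutes for wash-in. Use a fresh slice each time and rinse the lines thoroughly, since washout is slow.

If a clear DMSO stock still fails on GluA1 flip, replace the powder. Exclude the cyclothiazide recordings made with the water stock, because their concentration is unknown, although the predrug baselines remain usable.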